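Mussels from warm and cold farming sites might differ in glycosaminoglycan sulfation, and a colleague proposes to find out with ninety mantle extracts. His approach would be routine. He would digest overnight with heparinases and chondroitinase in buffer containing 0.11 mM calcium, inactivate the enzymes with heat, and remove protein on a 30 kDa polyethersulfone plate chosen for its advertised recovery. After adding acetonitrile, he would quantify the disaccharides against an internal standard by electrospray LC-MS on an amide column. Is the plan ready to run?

It needs two changes, and the more important is to add EDTA. Leaving it out looks sensible, since heat denatures the enzymes and nonvolatile additives can suppress ionization. However, an amide column running calcium-containing digests loses separation relatively quickly without EDTA and retains it with EDTA. The basis is day-to-day laboratory use of Waters BEH Amide rather than a paired experiment. If his column is another make, the benefit is untested, but EDTA remains a reasonable precaution.

EDTA may work by binding calcium, or by stripping or masking metals in the flow path that hold on to anionic disaccharides. Taking calcium out of the buffer would help only in the first case, and his filter will let free calcium through.

The second change is the plate. Bench observation shows that polyethersulfone and polypropylene plates shed large amounts of PEG-like polymers into water/acetonitrile, and PEG can depress the electrospray response. He would be filtering before adding acetonitrile, but leaching into aqueous digests is untested, as is prerinsing, so he should count on neither to make his plate clean. Cellulose largely avoids the contamination, with almost full recovery of internal standard.

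The revised procedure for the ninety extracts is as follows.

1. Digest as planned, then add EDTA to a final concentration of 2.5 mM.
2. Hold the samples at 95 °C for 10 minutes.
3. Pellet the precipitate at 3364 × g for 5 minutes.
4. Transfer the supernatants to a 30 kDa cellulose plate and repeat the spin. He should order Millipore MSUN03010 by number, as it is listed as both regenerated cellulose and cellulose acetate.
5. Mix each filtrate 1:1 with acetonitrile in a glass vial.
6. Inject the samples, including a pooled mussel digest in each batch to follow resolution and signal in this new material. He should expect separation to hold, and keep EDTA in through the last batch.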